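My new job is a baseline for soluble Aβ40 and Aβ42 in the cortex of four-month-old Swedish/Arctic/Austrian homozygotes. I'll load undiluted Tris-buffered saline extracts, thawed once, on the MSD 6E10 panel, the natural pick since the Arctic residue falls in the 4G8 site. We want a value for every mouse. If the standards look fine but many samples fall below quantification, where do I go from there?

The weak link would be that "natural pick", a ranking of antibodies that has never met the sample. Knowing that a site is intact doesn't tell me whether it's exposed, or present on every form of the target. Knowing that it's altered doesn't tell me binding is gone. Clean standards can't resolve this, since they lack the tissue's complexity.

So low readings with 6E10 wouldn't show that these mice are too young to measure. If I responded by ageing them, or combining animals, I'd sacrifice the early individual baseline, perhaps needlessly.

The next thing to try is 4G8. Although the mutation lies in its epitope, that panel is described as the more sensitive in young homozygous brain. I have only one laboratory's word for this. It can see N-terminally truncated peptides that 6E10 misses, but whether that explains anything is unknown.

I'll reserve enough extract for a common pool and run it on both kits, neat and in serial dilutions, with spiked aliquots alongside. Taking Aβ40 and Aβ42 in turn, I'll switch if 4G8 stays quantifiable further down with acceptable linearity and recovery. I'll then report Aβ42/Aβ40 beside the concentrations, because any under-reading of mutant peptide cancels in the ratio if it affects both equally.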